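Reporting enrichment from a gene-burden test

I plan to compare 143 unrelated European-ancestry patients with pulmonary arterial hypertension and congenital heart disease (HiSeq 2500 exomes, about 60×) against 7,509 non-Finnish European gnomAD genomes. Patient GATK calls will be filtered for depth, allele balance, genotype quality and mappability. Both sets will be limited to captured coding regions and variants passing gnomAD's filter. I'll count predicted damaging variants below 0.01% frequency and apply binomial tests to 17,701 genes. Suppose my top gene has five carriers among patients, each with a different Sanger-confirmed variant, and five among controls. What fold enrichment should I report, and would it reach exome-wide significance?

The carrier frequencies are 5/143, or 3.5%, and 5/7,509, or 0.067%, giving a ratio of about 52. Because the control rate also rests on five observations, the binomial test should condition on all ten carriers. Each has a null probability of 143/7,652 of being a patient, and five or more gives P of about 5 × 10⁻⁷. The Bonferroni threshold is 2.8 × 10⁻⁶.

Different sequencing and processing could favour detection in patients. Producing the whole enrichment would require controls to lose nearly all their variants, while merely removing significance would take about four missed control carriers, or nearly half the true total. Neither is likely with genomes, which cover coding regions fairly evenly, under shared region and variant filters. The extra patient filtering works against an excess, and Sanger confirmation of five distinct variants excludes false calls. Similar rare synonymous rates and adequate control coverage of the gene would confirm comparability.

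Selecting the top gene affects the precision that can be claimed. With so few patients, the genes that cross the threshold tend to be those whose counts fell high, so a replication cohort will probably show a smaller effect. This does not invalidate the corrected test.

The result to report is an observed enrichment of about 52-fold, with the raw counts and a rough 95% interval of 15 to 180, labelled as a discovery estimate that is probably on the high side. It reaches exome-wide significance, with a corrected P of about 0.01.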